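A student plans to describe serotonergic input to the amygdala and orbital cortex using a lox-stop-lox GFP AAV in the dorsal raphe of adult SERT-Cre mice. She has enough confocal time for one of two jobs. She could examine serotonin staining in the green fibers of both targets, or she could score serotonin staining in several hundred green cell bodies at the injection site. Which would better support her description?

A green axon appears wherever a GFP-expressing neuron sends a branch. Most such neurons here are serotonergic, but the vector can also express without Cre. Stray expression falls mainly in glia and short-range neurons, though leak into long-range neurons probably contributes to the labeled axons that lack serotonergic staining.

Let S be the number of labeled serotonin neurons and N the number of other labeled neurons. If they contribute average fiber lengths a and b to a target, its serotonergic share of labeled fiber is:

Sa / (Sa + Nb)

Counting cell bodies estimates S relative to N but reveals neither a nor b. Those vary by target, so even a small N can matter where b greatly exceeds a. Identity must therefore be measured within each field.

She should choose the fibers. After co-staining both targets for GFP and serotonin, she should require overlap along each fiber through consecutive confocal planes and check that adjacent serotonin axons stain at that depth. She should report GFP-only fibers as unconfirmed and describe only confirmed fields as serotonergic projections.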